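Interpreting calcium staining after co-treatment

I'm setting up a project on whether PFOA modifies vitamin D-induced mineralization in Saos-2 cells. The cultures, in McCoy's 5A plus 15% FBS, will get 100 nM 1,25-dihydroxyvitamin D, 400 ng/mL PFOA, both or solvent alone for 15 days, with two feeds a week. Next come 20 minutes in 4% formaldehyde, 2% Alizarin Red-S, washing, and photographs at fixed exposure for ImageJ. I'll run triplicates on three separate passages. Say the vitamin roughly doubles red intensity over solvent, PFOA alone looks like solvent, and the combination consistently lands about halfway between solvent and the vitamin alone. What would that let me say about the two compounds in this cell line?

You could say that PFOA partly reduces vitamin D-induced mineralization in Saos-2 cells, with no detectable effect of its own at this dose. If solvent is 1 and the vitamin is 2, a combination value of 1.5 means that roughly half the induced staining is lost.

With a 15-day exposure, it is natural to wonder whether PFOA simply leaves fewer cells to deposit calcium. However, 400 ng/mL is about 1 µM, whereas PFOA generally needs tens to hundreds of micromolar to kill cultured cells or slow their growth. In 15% serum, much of it will also be bound to albumin, lowering the free concentration further. Your PFOA-only wells point the same way, since cell loss large enough to remove a quarter of the combination's signal should also pull those wells below solvent. Toxicity is therefore an unlikely explanation.

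Because PFOA changes staining only when the vitamin is present, the pattern is an interaction between the two. Average the triplicates within each passage, treat the three passages as your independent replicates, and test the vitamin D by PFOA interaction in a two-way ANOVA with passage as a block. Report the size of the effect as a change in staining intensity. The stain does not identify which step PFOA affects, but you would have good grounds to write that 400 ng/mL PFOA attenuates the mineralization response to 100 nM 1,25-dihydroxyvitamin D in this line.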